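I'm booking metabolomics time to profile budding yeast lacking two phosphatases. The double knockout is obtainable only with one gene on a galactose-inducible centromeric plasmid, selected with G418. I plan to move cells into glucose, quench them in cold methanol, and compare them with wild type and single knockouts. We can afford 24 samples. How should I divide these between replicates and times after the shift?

Your time course exists only because a helper from the building stage is assumed to be needed for life. Getting through a genetic manipulation and growing afterwards are different tests, and cells that fail the first unaided can sometimes pass the second. There is limited evidence for this in bacterial double deletions, so for your yeast it is a suspicion to check.

If it holds, you would spend samples watching phosphatase decay during a change of carbon source. Lingering enzyme would make the double knockout look too much like a single, while G418 and plasmid carriage could add metabolic differences of their own.

Postpone the booking long enough to try losing the plasmid. Freeze the strain, passage several cultures in YPD without G418 or galactose for several days, and replica plate colonies from each passage. Include wild type carrying the same plasmid to show how easily it is lost. Verify early sensitive clones by PCR, and sequence them with the parent and the uncured strain. Allow time to test any additional mutation by restoring the gene and by disrupting it alone.

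If only the mutant retains the plasmid, keep a time course and measure residual protein. If you get a healthy, verified null, run six independent cultures of each of the four plasmid-free genotypes, without drug or inducer.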